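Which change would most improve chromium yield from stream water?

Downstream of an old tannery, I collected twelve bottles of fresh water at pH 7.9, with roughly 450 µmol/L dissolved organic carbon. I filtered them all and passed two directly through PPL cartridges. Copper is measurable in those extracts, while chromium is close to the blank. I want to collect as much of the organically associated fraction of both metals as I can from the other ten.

The metal in a PPL extract equals the carbon retained multiplied by the metal per carbon. Near pH 8, little carbon is retained because most ligands are charged. Adjust your remaining filtrates to pH 2 with trace-metal-grade HCl before extraction. Some complexes will dissociate, but carbon retention roughly quadruples, so expect about double the copper and tens of times the chromium. Check the gain against blanks and unacidified replicates. Acid may also redistribute metals or promote chromium(VI) reduction, so describe the result as PPL-extractable at pH 2 without claiming that native complexes survived.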